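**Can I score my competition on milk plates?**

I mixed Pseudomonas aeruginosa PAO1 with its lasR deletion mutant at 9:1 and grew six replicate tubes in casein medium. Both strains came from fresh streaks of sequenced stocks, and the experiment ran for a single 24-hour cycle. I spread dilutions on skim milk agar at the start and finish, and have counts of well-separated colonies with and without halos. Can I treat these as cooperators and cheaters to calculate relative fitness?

Yes, those counts will do the job.

Halos become misleading when populations have evolved on protein over many transfers. That gives rpoS mutants time to arise and spread. They still clear milk while exploiting other cells' secreted aminopeptidase, and you find them by their failure to use N-acetyl-L-glutamate as the sole nitrogen source. You started with two verified genotypes and grew them for one cycle, which leaves no realistic opportunity for a new mutant to affect the counts. In your tubes, a halo identifies the wild type.

Convert each count to CFU per milliliter using its dilution and plated volume. For each strain, calculate m = ln(final CFU/initial CFU)/24 hours. Then take w = m(lasR)/m(wild type) for each tube, using the measured starting counts rather than the intended ratio. Report the mean and confidence interval across your six tubes.

A value above 1 means that the mutant gained on the wild type. Together with poor growth by itself on casein, that is the usual evidence of cheating.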